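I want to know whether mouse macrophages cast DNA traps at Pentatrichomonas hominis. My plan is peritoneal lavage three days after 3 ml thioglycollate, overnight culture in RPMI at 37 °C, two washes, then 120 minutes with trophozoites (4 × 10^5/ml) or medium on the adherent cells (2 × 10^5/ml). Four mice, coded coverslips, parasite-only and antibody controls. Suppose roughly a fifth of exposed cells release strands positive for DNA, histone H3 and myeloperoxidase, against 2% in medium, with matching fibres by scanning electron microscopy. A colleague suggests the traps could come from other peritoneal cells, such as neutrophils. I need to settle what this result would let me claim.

Thioglycollate recruits neutrophils early, but by day three macrophages dominate the exudate. Remaining neutrophils are short-lived and largely die overnight, and two washes remove most of them along with other loosely attached cells. The adherent layer is typically around 90% macrophages or more, with very few live neutrophils. For neutrophils to explain a rise from 2% to 20%, they would have to make up nearly a fifth of that layer and all respond, which is implausible. Myeloperoxidase does not imply otherwise, since recently recruited monocyte-derived macrophages can carry it.

I could therefore claim that thioglycollate-elicited mouse peritoneal macrophages release extracellular traps containing DNA, histone H3 and myeloperoxidase within two hours of meeting P. hominis in vitro.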